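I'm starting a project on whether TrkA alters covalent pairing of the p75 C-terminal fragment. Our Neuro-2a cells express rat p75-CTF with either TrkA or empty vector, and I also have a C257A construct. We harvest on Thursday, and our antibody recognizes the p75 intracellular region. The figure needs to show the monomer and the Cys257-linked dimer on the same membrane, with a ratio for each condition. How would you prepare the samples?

Your two bands will come only from protein that migrates as free monomer or dimer. Without reductant, much of this fragment can end up in a smear instead, probably as aggregates. The monomer band then looks too weak, so the buffer that seems safest for a disulfide can distort your ratio.

The key is to load every sample in SDS buffer with 1% β-mercaptoethanol, a fifth of the standard amount. The transmembrane dimer can withstand this while the smear resolves. Don't swap in equimolar DTT, which may reduce it.

On Thursday, harvest into cold lysis buffer with protease inhibitors and 10 mM iodoacetamide. Since this recipe comes from a single laboratory, first split one lysate among 0%, 1% and 5%, skipping wells between them. Decrease the dose if dimer is lost, and nudge it upward if smearing continues.

For the figure, match heating and time in buffer, and quantify the bands around 50 and 25–30 kDa. C257A and fully reduced controls should lack the dimer. Express the TrkA ratio relative to vector, and put the reductant concentration in the legend.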